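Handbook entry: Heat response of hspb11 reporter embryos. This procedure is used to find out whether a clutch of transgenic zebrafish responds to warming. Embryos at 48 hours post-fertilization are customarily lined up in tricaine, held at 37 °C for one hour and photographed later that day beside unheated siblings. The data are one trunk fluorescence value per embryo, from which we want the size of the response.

A quick run done this way can label a working line unresponsive. Mild heat appears to induce this reporter through muscle hyperactivity, so tricaine during the heating hour alone abolishes the response.

1. **Heat the test embryos without anesthetic.** This matters most, because their muscles must be free to contract. Check that movement increases.
2. **Prepare four groups of 20–30 embryos.** Use heated and unheated groups, each with and without about 640 μM tricaine. The drug-free pair measures induction, and the other pair tests its dependence on activity.
3. **Wait 4–5 hours, then immobilize for imaging.** Fluorescence has accumulated by then. Orient all trunks alike so that intensities are comparable.
4. **Divide the heated mean by the unheated mean within each pair.** This keeps anesthetic conditions matched. Expect a ratio above one without tricaine and near one with it.
5. **Confirm any claim about mechanism with another means of paralysis.** The evidence covers one line, one anesthetic and one heating regimen, so other effects of tricaine remain possible.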